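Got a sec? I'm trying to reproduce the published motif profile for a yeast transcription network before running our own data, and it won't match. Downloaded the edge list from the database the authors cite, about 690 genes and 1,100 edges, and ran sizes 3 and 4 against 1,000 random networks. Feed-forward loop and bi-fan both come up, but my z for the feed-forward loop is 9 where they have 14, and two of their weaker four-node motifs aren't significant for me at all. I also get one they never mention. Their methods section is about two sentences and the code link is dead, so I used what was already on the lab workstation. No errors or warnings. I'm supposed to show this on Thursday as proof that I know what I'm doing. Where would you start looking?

I'd start with the random networks, since different programs shuffle differently and the z-score depends heavily on that. Recovering the feed-forward loop and bi-fan means you already have the main result.

First, though, compare your node, edge and raw feed-forward loop counts with the paper's, because these don't involve randomization. If the totals differ, the database has probably changed, or you've handled self-loops and duplicates differently. Look for the original edge list in the supplement, or try the dead link in the Wayback Machine. If only the motif count differs, check that edges run from regulator to target, that you're enumerating fully rather than sampling, and that subgraphs with extra edges are counted separately.

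If the counts match, find out what the workstation program preserves. You want each gene's in-degree and out-degree fixed, usually along with mutual edges, and about 100 attempted swaps per edge. For size four, some analyses also hold the three-node counts fixed, which could explain both your missing motifs and your extra one. Your network sounds like the Alon lab's yeast set, so try their program, mfinder, with that option on and off. Check too whether each analysis scores counts or concentration, a motif's share of all connected subgraphs of its size. Shuffling changes that total, so the two can give different verdicts.

Then repeat with four seeds, changing nothing else. With 1,000 independent networks, z should move by only a few percent, enough to flip a borderline motif but not to turn 14 into 9. Bigger swings suggest that successive networks are too alike, so increase the swaps between them. Compare your random mean and standard deviation with theirs if given, since a standard deviation of six instead of four would explain the whole gap. Also check whether your extra motif survives the common requirement of at least four occurrences sharing no nodes.

Give this a day, and email the authors now for their file and settings. For Thursday, show their numbers beside your range across seeds, with what each change did. Even without an exact match, that shows you know what you're doing.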